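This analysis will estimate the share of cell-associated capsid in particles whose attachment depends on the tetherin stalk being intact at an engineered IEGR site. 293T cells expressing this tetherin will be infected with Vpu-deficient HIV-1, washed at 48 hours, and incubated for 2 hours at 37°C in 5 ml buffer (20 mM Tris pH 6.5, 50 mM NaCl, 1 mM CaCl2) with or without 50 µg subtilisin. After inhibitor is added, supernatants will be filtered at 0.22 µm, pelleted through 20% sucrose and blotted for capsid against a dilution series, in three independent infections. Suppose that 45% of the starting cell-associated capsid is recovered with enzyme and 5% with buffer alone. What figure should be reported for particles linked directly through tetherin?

Subtracting the buffer control gives 45% − 5% = 40% of starting capsid released by enzyme. Assigning that share to tetherin requires the enzyme to act selectively at the engineered site.

IEGR is the recognition sequence for Factor Xa, but the enzyme specified is subtilisin, a broad-specificity protease. At 10 µg/ml for two hours it should cut tetherin with or without the insert, along with Env and many other surface proteins. Particles held by any accessible protein link could therefore be freed, and buffer alone cannot distinguish among them. Tetherin probably holds much of this pool when Vpu is absent, but that is an expectation the digest does not test.

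Factor Xa could also cut elsewhere, although its narrow specificity makes this a much smaller concern, and tetherin lacking IEGR would reveal any resulting release.

No figure for direct tetherin linkage can be reported from these data. The 40% should be described as net subtilisin-releasable capsid, which excludes internalised or inaccessible particles. The intended figure requires Factor Xa digestion of cells expressing IEGR tetherin and of cells expressing comparable amounts of tetherin without the site. Each is corrected for its own buffer control, and the difference gives the share released by cutting the stalk.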